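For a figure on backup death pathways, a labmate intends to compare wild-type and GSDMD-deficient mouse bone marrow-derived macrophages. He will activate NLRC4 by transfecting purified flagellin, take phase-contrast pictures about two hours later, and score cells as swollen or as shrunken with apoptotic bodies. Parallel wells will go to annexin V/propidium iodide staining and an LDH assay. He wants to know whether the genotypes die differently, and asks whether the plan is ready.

The plan is ready. Shape can mislead in these knockouts when NLRP3 is triggered with nigericin, which can make them look necrotic despite active apoptotic caspases. Laboratories differ in seeing that, so nigericin experiments call for a comparison with ATP in one's own cells. He is activating NLRC4 with flagellin, however. About two hours after NLRC4 activation, shape agrees with annexin V/propidium iodide (PI) staining and LDH release, so it is a suitable readout.

He can follow the ordinary procedure:

1. Seed both genotypes at equal density, with replicate wells for pictures, staining and LDH. Leave enough room between cells to see their outlines.
2. Include untreated wells and wells given transfection reagent alone, to show how much damage comes from handling and delivery. Reserve medium blanks and a detergent-lysed maximum for each genotype.
3. Transfect the flagellin, staggering the additions if necessary so that every well is read after the same interval.
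4. At about two hours, photograph several fields at preset positions. Keep to that time, because apoptotic cells swell and lyse if left long enough.
5. Code the files to hide genotype, then count swollen, shrunken or fragmented, and unchanged cells as fractions of the total.
6. Stain the parallel wells in calcium-containing binding buffer. Count annexin V-positive cells that exclude PI separately from those that admit it.
7. Measure LDH in the supernatants. Percent release is 100 × (sample − untreated) / (maximum − untreated).
8. Repeat with macrophages from independent mice, treating each mouse as one biological replicate.

He should read swelling as lytic death and shrinkage with apoptotic bodies as apoptosis, and present the staining and LDH values next to the counts. He can go ahead with his chosen trigger and scoring scheme.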